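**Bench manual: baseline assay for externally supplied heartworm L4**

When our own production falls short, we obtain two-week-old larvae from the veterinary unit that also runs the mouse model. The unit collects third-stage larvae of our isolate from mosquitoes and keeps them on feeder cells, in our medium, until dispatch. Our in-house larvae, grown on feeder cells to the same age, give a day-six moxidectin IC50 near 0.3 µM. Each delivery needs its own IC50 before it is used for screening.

The usual approach is to centre the dilutions on the known IC50, and its weakness is that it assumes the new larvae developed like the old. It fails when larvae grown in an animal replace stunted, cultured ones, because the series may then need to reach two to three logs higher. These deliveries go straight from mosquitoes to feeder cells, just as ours do. The assumption holds, so use the ordinary series.

1. **Log the isolate, age and rearing details.** These determine which earlier results the delivery can fairly be compared with.

2. **Let the larvae settle in warm medium, then remove damaged ones.** Chilling or injury in transit can otherwise be mistaken for paralysis.

3. **Prepare 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM moxidectin.** This places three doses on each side of the expected midpoint. Crowding doses into the tens of micromolar would waste larvae on the plateau.

4. **Check that the solutions are clear, and include a vehicle control at the highest solvent level.** Precipitate lowers the real exposure, while solvent can impair movement. List all doses as nominal.

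5. **Spread larvae evenly and randomly over replicate wells.** Add in-house larvae when any are available, because they help distinguish a delivery problem from a dilution error.

6. **Score on day six and fit the curve.** At concentration C, the percentage immotile is bottom + (top − bottom) × C/(IC50 + C). Keeping the usual scoring day makes the result comparable with our records. Responses must lie on either side of 50%. Otherwise, record a bound and repeat with an adjusted range. Treat the value as approximate if the upper plateau is missing.

7. **Release the delivery if controls stay active and the IC50 is within our normal variation.** This shows agreement with other cultured larvae only, so screening hits still need confirmation on host-reared larvae before candidates are chosen.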